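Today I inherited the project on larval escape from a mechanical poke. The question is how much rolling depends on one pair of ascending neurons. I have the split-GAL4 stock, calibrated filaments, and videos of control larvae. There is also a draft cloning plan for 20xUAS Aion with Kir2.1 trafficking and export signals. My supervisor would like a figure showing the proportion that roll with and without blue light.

A quick figure could understate these neurons' role, because this construct may suppress rolling before I illuminate anything. I will build at 5xUAS, which can silence adequately. Strong expression is sometimes fine, and for tagged KCR1 I would take the validated 20xUAS lines.

The Aion evidence is narrow, so I need my own check: do unlit, retinal-fed larvae roll like driver-only and effector-only controls? If not, I will eliminate stray light, give 595 nm closing light, and try again. A remaining deficit means I must turn expression down.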